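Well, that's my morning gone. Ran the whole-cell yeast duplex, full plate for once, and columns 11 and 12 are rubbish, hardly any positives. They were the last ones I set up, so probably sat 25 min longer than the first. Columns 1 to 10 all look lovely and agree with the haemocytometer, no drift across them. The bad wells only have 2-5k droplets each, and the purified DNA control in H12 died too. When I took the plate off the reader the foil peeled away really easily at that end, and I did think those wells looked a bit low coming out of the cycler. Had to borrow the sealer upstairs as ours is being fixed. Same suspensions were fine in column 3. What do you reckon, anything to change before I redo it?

That sounds like a failed seal, with those wells evaporating in the cycler. Loose foil, low volume and few droplets all fit. The extra 25 minutes is very unlikely to matter, since there was no drift across ten columns and the purified DNA died too.

The borrowed sealer is probably heating or pressing unevenly, or the plate wasn't sitting flat. Check its settings and support block, and take your own block up if it fits. On a Bio-Rad PX1, the usual setting is 180°C for 5 seconds. Let it heat fully and use one centred sheet of foil, right side up.

Before risking samples, seal a spare plate of water and look for a clear ring around every well. Cycle it and compare levels at both ends. If one end seals weakly, turn the plate 180 degrees and give it a second brief press, or find another sealer. If a firmly sealed plate still loses volume, check the cycler lid or switch cyclers.

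Keep columns 1 to 10, after a glance at the droplet counts in 10, and discard 11 and 12. You only need to repeat those sixteen wells, in the middle of a fresh plate, with a blank and one good sample to link the runs. Resuspend the yeast well, and recount if it has been sitting since the morning.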